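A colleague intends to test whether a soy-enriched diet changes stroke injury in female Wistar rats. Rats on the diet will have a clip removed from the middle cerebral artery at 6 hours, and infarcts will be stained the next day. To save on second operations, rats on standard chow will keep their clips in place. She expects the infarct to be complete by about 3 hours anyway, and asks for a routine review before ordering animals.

Only the soy group has its clip removed, and removal comes late, so diet and late reflow cannot be separated. An infarct that seems complete at 3 hours does not settle the matter. In male spontaneously hypertensive rats with a snare, release at 2 to 4 hours matches permanent occlusion, yet release at 6 hours gives 24-hour infarcts around 50 percent larger. Not every lab finds this, and her strain, sex and device all differ, so it is a reason to check her model. A similar effect would make a neutral diet look damaging or hide a benefit.

She should randomize chow-fed rats to clip removal at 6 hours or a sham removal, with equal anesthesia and matched access to food. She should confirm reflow and measure infarct and swelling blind, 24 hours after clipping. Larger infarcts after removal would need follow-up at 7 days or later before being read as more dead tissue. Without an increase, she can stop allowing for one.

I recommend approval once the plan adds chow-fed rats reopened at 6 hours as the diet's comparator.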